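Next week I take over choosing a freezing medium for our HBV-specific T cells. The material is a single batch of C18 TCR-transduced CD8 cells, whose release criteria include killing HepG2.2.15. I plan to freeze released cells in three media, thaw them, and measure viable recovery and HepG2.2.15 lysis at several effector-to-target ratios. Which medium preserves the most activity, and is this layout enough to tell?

A lone target line would worry me if I were deciding whether an untested receptor recognizes processed antigen. Some S172 TCRs miss HepG2.2.15, and rejecting them on that basis can lose one that works elsewhere. But these cells must kill HepG2.2.15 to be released, so recognition of this exact target is settled before I freeze anything. Receptor and target stay fixed, and only the medium changes. An unrelated line would add work without helping me choose.

I will freeze equal aliquots at the same density and cooling rate, with replicate vials for each medium. After identical thawing and resting, I will count viable cells and set the ratios by live transduced cells. All conditions will share one passage of targets, with target-only and maximum-lysis wells, plus untransduced T cells to show background killing.

I will report recovery separately from lysis, so that cell loss is not mistaken for weaker function. I am going ahead with HepG2.2.15 alone and will choose the medium that best preserves killing while returning enough viable cells for our assays.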